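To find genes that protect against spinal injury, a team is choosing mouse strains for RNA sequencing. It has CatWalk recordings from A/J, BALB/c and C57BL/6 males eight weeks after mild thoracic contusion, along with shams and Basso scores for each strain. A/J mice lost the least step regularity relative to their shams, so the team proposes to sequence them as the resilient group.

Reassess A/J mice using paw support before labeling them resilient.

**1. Why might the label mislead?**
Their regularity is already around 50% without injury, which can conceal damage and misdirect the gene search.

**2. What should be calculated?**
Prioritize girdle support, the percentage of analyzed time on only both forepaws or only both hindpaws, then four-paw support. Compare with A/J shams, two-sided, checking speed.

**3. What should settle the label?**
Because evidence for these readouts is limited, check Basso scores too. Persistent deficits on both would undermine the claim of resilience.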